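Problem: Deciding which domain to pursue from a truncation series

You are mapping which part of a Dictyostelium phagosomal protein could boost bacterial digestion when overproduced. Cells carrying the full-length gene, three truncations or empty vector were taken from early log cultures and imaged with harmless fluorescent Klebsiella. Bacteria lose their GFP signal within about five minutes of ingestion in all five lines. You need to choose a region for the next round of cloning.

Likely cause: Sparse amoebae already destroy these bacteria in 3–5 minutes. With so little room for a gain, these movies cannot tell you which fragments retain activity.

Remedy: Postpone cloning and establish a slower baseline. Harvesting at 2–5 × 10⁶ cells/mL can raise the control half-life to roughly 17 minutes while leaving ingestion apparently normal. This has not been established across strains, so try empty-vector cells at 0.7, 2, 3.5 and 5 × 10⁶/mL. Settle on the lowest density with a 15–20 minute median and normally moving, feeding cells.

Regrow all five lines to that value and count them at harvest. Unequal densities can masquerade as domain effects. Include the vector in every run, aiming for eight independent runs of about 30 bacteria per line.

Interpretation: Within each run, divide the area under the vector's Kaplan–Meier curve by that of each construct, over the first 75 minutes after engulfment, and multiply by 100. Map domains only if the full-length protein reproducibly exceeds 100 and uptake rates are alike. Then pursue the smallest fragment that keeps the advantage, remembering that your map describes densely grown cells.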